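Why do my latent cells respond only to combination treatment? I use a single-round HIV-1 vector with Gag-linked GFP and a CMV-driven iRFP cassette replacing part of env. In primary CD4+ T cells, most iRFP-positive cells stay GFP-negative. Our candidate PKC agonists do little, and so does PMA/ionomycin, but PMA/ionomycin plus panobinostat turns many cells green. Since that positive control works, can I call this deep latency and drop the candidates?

Keep the candidates for now. An activator combined with a histone deacetylase inhibitor can largely bypass a lack of Tat, so your control can work in a faulty vector. Your cassette is inside the tat/rev intron, a position that can sharply reduce both transcripts. Too little Tat weakens transcription, and too little Rev strands the Gag-GFP RNA in the nucleus.

Results differ among laboratories, so confirm this locally. Run RT-qPCR for spliced tat/rev, relative to gag, after parallel transfections of reporter and parent. Also provide Tat and Rev separately. Expect Tat to increase the green fraction, and Rev mainly to improve output after stimulation.

The remedy is to shift the cassette past the second coding exons of both genes, around the env/nef boundary. Retain an internal env deletion, and spare the splice sites, Rev response element, polypurine tract, and 3′ LTR. This costs you Nef. If you need Nef, validate whichever design retains it against its parent first.

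When comparing old and new vectors, use several doses, because adding virus itself reduces the latent fraction. Compare double-positives divided by all iRFP-positives at the same total infection, then retest your agonists.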